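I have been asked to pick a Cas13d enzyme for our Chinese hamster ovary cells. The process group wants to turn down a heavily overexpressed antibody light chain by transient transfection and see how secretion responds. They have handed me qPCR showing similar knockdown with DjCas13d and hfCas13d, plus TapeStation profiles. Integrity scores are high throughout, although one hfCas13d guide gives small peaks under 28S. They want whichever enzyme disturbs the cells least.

My first impulse is to drop hfCas13d, but those peaks only tell me that it can cut rRNA. That may be a preference it inherits from CasRx. DjCas13d can upset hundreds of genes behind a perfect trace, so even using the peaks as an exclusion rule could leave me with the dirtier enzyme. High integrity scores settle nothing either.

I need to watch an mRNA that neither enzyme is aimed at. I will put both into the same mCherry backbone, with matching spacers and their own direct repeats, and transfect four wells per enzyme with the light chain guide and four with a non-targeting guide. Two days later I will image at fixed exposure, subtract background and recheck knockdown. Each enzyme's retention is its targeting signal over its non-targeting signal. Provided knockdown still matches, I will take the value closest to one, testing the gap with the enzyme-by-guide interaction in a two-way ANOVA.

Support for this readout is narrow and may not extend to hamster cells. Triplicate RNA-seq against each enzyme's own control would let me check it here.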